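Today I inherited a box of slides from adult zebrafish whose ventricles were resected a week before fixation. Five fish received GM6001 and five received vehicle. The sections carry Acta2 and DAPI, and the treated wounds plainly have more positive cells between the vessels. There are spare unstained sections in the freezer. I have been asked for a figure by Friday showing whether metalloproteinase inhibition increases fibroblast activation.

Can these counts answer that? After resection, zebrafish fibroblasts switch on postnb and fn1a/b without detectably raising acta2, and the additional Acta2+ cells under GM6001 lack a col1a2 reporter. I would probably be counting another cell type. My legend will explain this and say "more interstitial Acta2+ cells of undetermined identity". I won't retreat to "myofibroblast-like". On the spares, I'll identify fibroblasts independently, exclude endothelium, and measure their abundance and postnb and fn1a/b expression. Since the evidence involves only one reporter, I'll also check what fraction of Acta2+ cells carry my fibroblast label.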